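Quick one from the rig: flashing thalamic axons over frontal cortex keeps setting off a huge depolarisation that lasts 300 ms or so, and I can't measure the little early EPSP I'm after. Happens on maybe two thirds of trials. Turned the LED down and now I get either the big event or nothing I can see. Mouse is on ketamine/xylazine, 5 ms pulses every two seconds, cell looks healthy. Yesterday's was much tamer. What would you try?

You're almost certainly triggering up states. They're all or none under ketamine/xylazine, so dimming the LED loses your EPSP without shrinking the big event. I'd try these in order:

1. Turn the LED back up and shorten the pulse to 1 or 2 ms, for a tighter volley. Measure the initial slope over the first 2 to 3 ms of the EPSP, which usually precedes the network event, so even contaminated trials may be usable.
2. Check anaesthetic depth and time since the last dose, the likeliest difference from yesterday. Top up if the mouse is light, but deeper anaesthesia won't necessarily help, since it can strengthen the up and down pattern.
3. Randomise intervals between 5 and 10 seconds, because flashing every two seconds can entrain the slow oscillation.
4. Collect 50 or so sweeps and average those with a flat down state for the preceding 100 ms. Average your dim "nothing" trials too, as a small EPSP may emerge.

Overlay trials with and without the big event at the same power. Wherever the early rises match is your measurement window.

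If they diverge immediately, try 1 mM surface TTX alone on the day's last cell. Strong light, about 20 mW in a 400 µm spot, should drive the terminals without 4-AP. That isolates direct input once up states stop and current injection no longer evokes spikes, though the amplitude is no longer physiological.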